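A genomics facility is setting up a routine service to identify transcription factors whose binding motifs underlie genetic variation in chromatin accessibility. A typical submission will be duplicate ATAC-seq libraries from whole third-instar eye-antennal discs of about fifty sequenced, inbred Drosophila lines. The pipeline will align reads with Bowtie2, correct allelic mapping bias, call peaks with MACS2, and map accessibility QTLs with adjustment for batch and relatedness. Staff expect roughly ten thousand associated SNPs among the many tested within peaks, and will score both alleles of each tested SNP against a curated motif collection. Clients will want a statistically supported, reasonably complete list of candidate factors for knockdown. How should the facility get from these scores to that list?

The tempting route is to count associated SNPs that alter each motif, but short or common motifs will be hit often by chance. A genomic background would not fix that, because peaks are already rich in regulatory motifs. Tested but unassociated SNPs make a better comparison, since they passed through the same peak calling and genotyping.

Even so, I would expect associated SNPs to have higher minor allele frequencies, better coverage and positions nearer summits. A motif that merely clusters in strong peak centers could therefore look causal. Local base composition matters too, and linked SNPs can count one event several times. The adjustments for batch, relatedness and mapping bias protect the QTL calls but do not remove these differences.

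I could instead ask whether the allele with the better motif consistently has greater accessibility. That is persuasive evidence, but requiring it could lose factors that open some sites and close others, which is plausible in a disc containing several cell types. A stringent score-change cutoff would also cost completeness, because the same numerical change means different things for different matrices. That mixture of cell types makes me question whether all the SNPs belong in one comparison. If a factor is present only in antennal cells, changing its motif in a photoreceptor enhancer should do nothing. Across the whole disc, such inert matches could far outnumber its working sites and pull its enrichment toward zero. Covariate adjustment would not help, since it says nothing about where the protein is. I would risk a sound but very short list of factors active everywhere.

I would therefore take each cell type's accessible regions from an independent single-cell ATAC atlas of the same tissue and stage, and test each set separately. Associated and control SNPs must both lie inside the set, because otherwise I would merely rediscover the motifs typical of that cell type. Within it, I would predict association from the score change scaled to each motif, adjusting for allele frequency, coverage, summit distance and GC content, with errors clustered by linked region. After adding a pooled test for broad factors and correcting across all motifs and sets, I would report the supported families with their members expressed in those cells, using direction only to describe them.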